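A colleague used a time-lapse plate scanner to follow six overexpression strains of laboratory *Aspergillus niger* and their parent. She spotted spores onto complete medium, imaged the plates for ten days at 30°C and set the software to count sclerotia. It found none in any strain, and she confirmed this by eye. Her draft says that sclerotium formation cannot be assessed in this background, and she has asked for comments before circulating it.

The trait can be assessed, but it needs its own plates. This parent makes essentially no sclerotia on ordinary media, so even perfect imaging cannot reveal a defect. She should spread 25–100 conidia per 9 cm plate on malt extract agar with 1% (v/v) Triton X-100, which can induce them abundantly. Adding detergent to her complete medium will not work, and minimal medium also fails. After six days at 30°C, she should count sclerotia per isolated colony, check the software under a stereomicroscope, and compare strains only where the accompanying parent responded.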